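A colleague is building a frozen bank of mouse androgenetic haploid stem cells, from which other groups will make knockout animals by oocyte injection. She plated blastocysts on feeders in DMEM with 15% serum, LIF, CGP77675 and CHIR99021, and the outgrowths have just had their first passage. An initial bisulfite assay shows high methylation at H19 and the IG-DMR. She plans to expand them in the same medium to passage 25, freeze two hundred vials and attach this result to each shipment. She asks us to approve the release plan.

The derivation is sound, but the expansion should change now. Serum was needed to obtain outgrowths that could be passaged. If it stays, methylation at both regions will gradually decline despite the inhibitors, and her certificate will describe cells that customers never receive.

By the second passage, she should transfer the cultures permanently to serum-free 1:1 DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX. The feeders, penicillin/streptomycin, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF all stay, and she should sort regularly for haploid cells. Waiting for a bad result is unsafe, because lost imprints should not be expected to return.

Release should depend on bisulfite sequencing of both regions at the banked passage, since global methylation does not report on imprints. Users should keep the serum-free medium and retest each knockout clone, choosing those highly methylated at both sites. The approach rests on few lines, and serum is only the likely culprit, so she should also test a thawed vial after further culture.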